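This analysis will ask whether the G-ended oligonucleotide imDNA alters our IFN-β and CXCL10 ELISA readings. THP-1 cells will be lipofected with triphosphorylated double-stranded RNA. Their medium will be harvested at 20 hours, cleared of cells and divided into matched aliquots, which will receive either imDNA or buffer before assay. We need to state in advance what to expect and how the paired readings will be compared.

When imDNA is lipofected into THP-1 cells with this RNA, global translation and viability fall while CXCL10 secretion persists. Such experiments need a viability assay and, if interferon protein falls without its mRNA, a direct translation measurement.

Here, the oligonucleotide meets only cell-free medium, after both proteins have been made. It cannot affect their synthesis, so neither check is needed. We expect matching readings unless it disturbs the proteins or their detection.

We will calculate the imDNA-to-buffer ratio for each pair and investigate any reproducible departure from one as assay interference.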